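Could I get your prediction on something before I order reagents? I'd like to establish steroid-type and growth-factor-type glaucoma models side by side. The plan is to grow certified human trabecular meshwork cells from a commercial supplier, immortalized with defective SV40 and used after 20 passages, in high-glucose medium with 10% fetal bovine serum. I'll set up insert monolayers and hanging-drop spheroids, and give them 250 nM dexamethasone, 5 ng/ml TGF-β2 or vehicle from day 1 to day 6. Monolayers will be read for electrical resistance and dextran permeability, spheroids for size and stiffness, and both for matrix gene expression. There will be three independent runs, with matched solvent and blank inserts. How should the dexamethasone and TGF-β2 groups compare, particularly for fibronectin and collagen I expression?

The first thing I would weigh is whether these cells still behave like trabecular meshwork. Certification makes outright misidentification unlikely, but immortalization and passaging can blunt steroid responses. Sharing one line between groups cancels baseline differences, although it would not cancel a selective loss of glucocorticoid responsiveness. To reverse the expected ranking, however, the cells would have to lose most of their TGF-β response while keeping the steroid one. Smad-driven matrix induction is generally robust in such lines, so drift is more likely to widen the gap. Adding myocilin to your dexamethasone qPCR is a cheap way to gauge how tissue-like that arm is.

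Serum is another background that need not cancel exactly, since it supplies some TGF-β and glucocorticoid. But its TGF-β is mostly latent, and its steroid activity is far below that of 250 nM dexamethasone. It may trim the fold changes without hiding them.

Finally, treated spheroids may compact more than controls, changing oxygen supply and cell state as well as matrix. That could mute or reshuffle individual transcripts at day 6, so compare each format with its own vehicle. It does not affect the monolayer comparison.

I would order the reagents and expect TGF-β2 to give the stronger fibrotic phenotype. It should raise both fibronectin and collagen I, roughly two- to severalfold in monolayers, with smaller or less uniform changes in spheroids. Dexamethasone should give a modest fibronectin increase, possibly clear in only one format, and little or no collagen I increase, because glucocorticoids do not drive collagen transcription as TGF-β does. Both treatments should raise resistance and reduce dextran passage from a fairly leaky baseline. Both should also tend to give smaller, stiffer spheroids, with a marked effect from TGF-β2 and a milder one from dexamethasone. A flat collagen I result with steroid would not mean that model had failed.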